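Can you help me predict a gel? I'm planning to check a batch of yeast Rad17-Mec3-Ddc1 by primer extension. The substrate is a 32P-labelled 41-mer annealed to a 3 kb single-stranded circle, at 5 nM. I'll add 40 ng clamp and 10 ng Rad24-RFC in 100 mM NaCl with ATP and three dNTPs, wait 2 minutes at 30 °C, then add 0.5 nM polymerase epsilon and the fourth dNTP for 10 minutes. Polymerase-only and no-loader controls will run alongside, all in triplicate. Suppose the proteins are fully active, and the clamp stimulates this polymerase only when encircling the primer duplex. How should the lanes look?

The amounts set the limits. Assuming a 10 μl reaction containing the usual magnesium, the clamp is roughly 24 nM and the loader roughly 4 nM, enough for 5 nM primer. Polymerase is tenfold scarcer than primer, so extending more than about 10% requires recycling. ATP supports loading, and the three dNTPs cannot be incorporated during the wait because polymerase is absent.

The circle does more than provide a template. It supplies about 15 μM nucleotides of uncoated single strand, which can bind proteins unproductively and fold into hairpins. The salt also weakens polymerase binding. Both should limit synthesis and produce pause bands, but they apply to every lane, and weak unaided binding leaves room for a clamp to help. Abolishing the difference would require almost no loading, which is unlikely with active proteins at these amounts. RPA influences loading polarity but is not essential for loading.

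The primer also creates two junctions, and this loader can use the 5′-recessed one. A clamp loaded there might slide along the 41 bp duplex and assist at the 3′ end, provided it faces the right way. That would matter for a claim about the loading site. It does not undermine a batch check, because stimulation by either route requires a clamp encircling the duplex.

The polymerase-only lanes should therefore show a strong 41-nucleotide band and a weak ladder of mostly short products, perhaps with a few bands below the primer from proofreading. The no-loader lanes should look essentially the same, since the circle offers no free end for a closed ring to thread onto. The complete reactions should show more extension, with signal shifted into longer products and discrete pauses, while much primer may remain unused. A dominant full-length 3 kb band is not required. The loader-dependent increase indicates a functional batch, without identifying the junction at which it loaded.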